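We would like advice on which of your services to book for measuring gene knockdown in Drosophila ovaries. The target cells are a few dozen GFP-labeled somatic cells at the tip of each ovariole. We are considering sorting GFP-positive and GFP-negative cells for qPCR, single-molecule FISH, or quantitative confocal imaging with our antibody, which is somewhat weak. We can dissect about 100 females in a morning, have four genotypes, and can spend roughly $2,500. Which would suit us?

We'd book single-molecule FISH with confocal imaging. It measures transcripts in exactly the cells you care about, and 10 to 15 females per genotype per replicate is plenty.

As a rough guide, allow $500 to $900 for probes and reagents and the remainder for 20 to 25 confocal hours, subject to a quote. Start with a pilot on the control and your strongest knockdown to check probe penetration and GFP survival. Then run three independent replicates with all four genotypes processed together, imaging about ten ovariole tips each. Use far-red probes, include a no-probe control, and count spots within the GFP boundary. Score cytoplasmic spots, since nuclear transcription sites persist under RNAi. If the transcript is short or the signal faint, switch to HCR FISH.

Score GFP-negative somatic neighbors too, comparing each cell type with the same type in controls. Gal4 too weak to give visible GFP can still drive RNAi, so if your driver is c587, cap cells may also be depleted, even with rearing at 18°C. Use germ cells as the internal reference if they express the gene.

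Sorting is the weakest fit. These cells are rare and hard to dissociate, so 100 females may yield only a few thousand, and twelve sorts could use up your budget. It becomes worthwhile if you need many genes or RNA-seq.

Antibody imaging is a useful addition if the protein may be long-lived, but a weak signal will struggle to resolve partial knockdown. Try it on spare ovaries from the pilot.

When booking, send us the transcript ID and hairpin target region so that the probes can avoid it.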